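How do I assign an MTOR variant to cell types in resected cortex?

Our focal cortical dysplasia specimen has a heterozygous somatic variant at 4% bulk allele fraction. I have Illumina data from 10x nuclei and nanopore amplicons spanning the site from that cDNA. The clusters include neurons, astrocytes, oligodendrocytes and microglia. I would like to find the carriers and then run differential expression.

Genotype twice, since barcode matching plus consensus can greatly overshoot the roughly 4% to 8% mutant calls you should expect. For permissive calls, require only a retained barcode. For strict calls, also require that nucleus's UMI to appear among the Illumina reads assigned to MTOR. Let strict calls alone decide which types carry the variant. Use permissive calls only for differential expression within those types, confirming effect directions with the strict set. Labs disagree about whether microglia carry these variants, so if mutant microglia survive strict calling, check DNA, ideally from single nuclei, before filtering them.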